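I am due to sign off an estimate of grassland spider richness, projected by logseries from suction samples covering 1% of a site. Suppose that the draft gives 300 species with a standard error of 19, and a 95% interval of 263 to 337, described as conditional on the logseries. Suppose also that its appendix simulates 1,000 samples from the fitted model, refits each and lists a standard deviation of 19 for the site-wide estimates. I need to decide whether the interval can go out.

My first thought is to ask where the standard error came from. When a rich logseries community is extrapolated from 1% of its area, the real standard error is about three to five times the value from Fisher's variance. An interval built on that value would need recalculating with the area-based variance.

The appendix answers the concern, however. It repeats the sampling, the fitting and the projection to the whole site, so the spread of its estimates shows directly how much the procedure varies under the model. If the draft's standard error were several times too small, that spread would be several times larger than 19. The two figures agree, so I have no shortfall to correct, whichever formula the author used.

The arithmetic also holds, since 1.96 times 19 is about 37. The draft already makes its interval conditional on the logseries, which is just the claim that the simulation supports.

I will approve 300 species and the interval of 263 to 337 as written.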